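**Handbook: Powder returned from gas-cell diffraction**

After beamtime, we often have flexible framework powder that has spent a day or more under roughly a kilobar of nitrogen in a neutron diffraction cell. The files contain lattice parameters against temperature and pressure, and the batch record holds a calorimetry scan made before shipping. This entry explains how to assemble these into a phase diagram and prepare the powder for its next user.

Give the returned powder a new sample number. In any cell, gas that enters the pores can alter a framework within hours, well short of published amorphization or recrystallization conditions. Its transition may now lie tens of kelvin from the batch record, and half or more of its mass may be inactive.

1. Measure calorimetry, diffraction and particle size on powder that stayed home. This shows how much never transformed in the first place.

2. Scan the returned powder at ambient pressure over a broad temperature range, since a narrow window can miss a small, relocated peak.

3. Collect quantitative patterns on both sides of that transition. Refine phase fractions, including any dense polymorph, because lattice parameters alone do not tell you how much still switches. Steps 2 and 3 matter most.

4. Compute f = 1 − w(dense) − w(untransformed) on a total-mass basis. Log ΔS(total) for predicting signals and ΔS(active) = ΔS(total)/f for thermodynamics. Mark the latter as a minimum if any inactive material escaped quantification.

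5. Expose reserve portions for progressively longer times, rescanning until the results stop changing. Beamline patterns collected before that time may represent intermediate states. The evidence comes only from nitrogen in ZIF-4, so this also tests whether your framework is affected.

6. Fit the boundary through pressurized points alone. Plot the returned powder's ambient transition separately, as some gas probably left on decompression.

7. Compare the slope with the specific volume change divided by ΔS(active), and compare temperature sweeps with pressure sweeps. A steady slope does not prove that the sample is intact, because it reflects only crystals that still transform.

8. Retest before lending the powder out, since activity may keep falling and pumping is unlikely to undo densification. Anyone studying the empty framework needs fresh powder and a non-penetrating fluid.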